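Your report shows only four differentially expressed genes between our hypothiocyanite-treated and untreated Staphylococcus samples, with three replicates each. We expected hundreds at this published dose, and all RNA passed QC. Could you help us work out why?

My best bet is that the cells received less effective HOSCN stress than intended, although one mislabelled or outlying sample could also erase the result with three replicates. RNA QC would detect neither, but the existing data should help separate them.

Start with a PCA plot and per-sample normalised counts for merA, the HOSCN reductase gene, along with trxB and other thiol stress genes. Check whether the four hits are stress genes too, and whether the treated cultures actually slowed.

1. If the markers are flat or weakly induced in all treated samples, suspect low exposure. HOSCN decays, reacts with thiols in media and is cleared faster by dense cultures, so published doses transfer poorly. Use fresh stock kept on ice, measure it by TNB assay just before dosing, and match the published medium and OD. Despite RPMI's low thiol content, S. aureus in it can grow through a dose that stalls it in LB. Genes may still respond without a pause, so if you used RPMI, check merA induction in both media with one HOSCN batch.
2. If only some treated samples respond, or a control looks induced, suspect a swap or failed dose. Check the sample sheet against your records, and relabel or exclude only with independent evidence.
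3. If the markers rise consistently but miss significance, the analysis needs revisiting. Clustering by preparation day calls for a batch term in the model. The contrast, fold-change cutoff, reference annotation and depth also need checking, since residual rRNA can leave few usable reads. A few million assigned mRNA reads per sample is usually sufficient.
4. If growth paused but expression looks normal, you may have sampled after recovery or harvested too slowly. Collect earlier, directly into RNA stabiliser.

If reanalysis doesn't explain it, run a pilot before sequencing again. Try 0.5, 1, 2 and 4 times the published dose alongside a matched buffer control, measure merA by RT-qPCR at 10 and 30 minutes, and follow OD and CFU. Include 1 to 2 mM diamide as a thiol stress control. Then sequence the condition giving strong induction and slower growth without killing, ideally with four cultures each split into treated and untreated halves.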